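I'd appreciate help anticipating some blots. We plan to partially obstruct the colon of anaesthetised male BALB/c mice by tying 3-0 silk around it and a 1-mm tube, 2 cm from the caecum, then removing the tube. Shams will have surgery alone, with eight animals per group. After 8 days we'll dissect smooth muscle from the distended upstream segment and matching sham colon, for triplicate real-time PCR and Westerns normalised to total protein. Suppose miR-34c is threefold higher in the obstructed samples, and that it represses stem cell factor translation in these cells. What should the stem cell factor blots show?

Let's follow a muscle cell upstream of the tie. Contents accumulate, it stretches, and over days its miR-34c rises. Each stem cell factor (SCF) message now yields less protein, and eight days should allow much of the existing SCF to turn over.

Might our cell also be inflamed or short of oxygen? It might, although the tie leaves a lumen and we sample upstream of the compressed tissue. This matters if we attribute the change specifically to stretch. To reverse our prediction, though, those signals would have to raise SCF production enough to outweigh the repression, and nothing here suggests that.

At dissection, the stretch disappears. Could the cell recover before we measure it? Minutes in cold buffer are far too short to clear the microRNA and rebuild the protein, so prompt freezing preserves the day-eight state.

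We should therefore see weaker SCF bands in obstructed muscle than in shams, relative to total protein. The fall needn't be threefold, since microRNA repression is usually partial and not proportional. SCF mRNA may be unchanged or somewhat lower. That pattern would fit miR-34c repression during obstruction, without establishing stretch as the sole trigger.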